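What does a control remove besides the thing being tested? Lipid nanodisks carry signalling proteins to cultured mouse blood progenitors, but can raise cell numbers even when empty, for unknown reasons. A buffer control removes both disk and cargo, so the cargo collects the credit for all the growth.

Similarly, a shortened form of the ligase HUWE1 can need an E2 protein to make ubiquitin chains, yet accept one unable to carry ubiquitin. Leaving out the E2 makes even that dead protein look catalytic. The mechanisms may be unrelated, but both controls remove too much.

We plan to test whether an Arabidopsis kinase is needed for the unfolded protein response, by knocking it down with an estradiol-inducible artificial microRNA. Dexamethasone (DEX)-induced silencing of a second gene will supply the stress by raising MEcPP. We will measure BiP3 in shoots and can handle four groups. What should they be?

Plants denied estradiol lack both the knockdown and a chemical exposure, so either could explain a difference.

| Part | Nanodisks | Ligase assay | Plants |
|---|---|---|---|
| Feature tested | Cargo | E2 chemistry | Knockdown |
| Companion | Disk | E2 presence | Estradiol |
| Matched control | Empty disk | Dead E2 | Parent given both inducers |

Sparse but direct evidence shows that estradiol can reduce BiP3 induction in plants lacking an estradiol-inducible construct, although silencing and MEcPP stay the same. An irrelevant kinase could thus seem necessary.

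The doubly treated parent therefore outranks unstressed baselines in the first experiment. Use the parent on DEX plus vehicle, the parent on DEX plus estradiol, and the microRNA line under those same two treatments. Calling their mean log2 expression y1 to y4, estimate the knockdown's effect as (y4 − y3) − (y2 − y1), and report its confidence interval.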